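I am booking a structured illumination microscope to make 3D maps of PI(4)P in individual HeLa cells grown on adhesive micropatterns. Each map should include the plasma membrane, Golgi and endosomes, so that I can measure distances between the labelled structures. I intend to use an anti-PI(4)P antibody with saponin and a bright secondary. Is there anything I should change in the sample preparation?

Change the stain. Your preparation will show the plasma membrane but miss the Golgi pool, and better resolution cannot recover unlabelled structures. Digitonin gives you the Golgi at the cost of the plasma membrane, and you cannot measure distances across two coverslips.

Purified, dye-labelled SNAP-P4C, which uses the PI(4)P-binding domain of SidC, shows all three pools in fixed HeLa cells. Whether the probe or the accompanying conditions deserve the credit is uncertain, so follow everything below.

1. Apply PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde, prewarmed to 37°C, for 20 minutes at room temperature.
2. Give two rinses, then 20 minutes in PBS with 50 mM ammonium chloride.
3. Transfer to ice and wash in chilled buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2).
4. Incubate on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA in that buffer.
5. Do three cold buffer washes.
6. Fix again in 2% paraformaldehyde in PBS, for 10 minutes on ice and another 10 at room temperature. Finish by quenching, rinsing and mounting.

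On your first attempt, add a Golgi marker. Also treat separate coverslips with GSK-A1 or PI4KIIIβ-IN-10, at 100 nM for 30 minutes before fixing. Compared with vehicle, they should reduce plasma membrane and Golgi signal respectively. If a pool fails to appear or respond, look at live cells weakly expressing GFP-tagged P4C, after which adjusting fixation or detergent is worth trying.

Don't stain cells that strongly express a PI(4)P sensor, because that can abolish the signal even though the lipid is there. The probe may also favour some compartments, so your maps won't give relative lipid amounts. Prepare the micropatterns this way and capture all three pools in each stack.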